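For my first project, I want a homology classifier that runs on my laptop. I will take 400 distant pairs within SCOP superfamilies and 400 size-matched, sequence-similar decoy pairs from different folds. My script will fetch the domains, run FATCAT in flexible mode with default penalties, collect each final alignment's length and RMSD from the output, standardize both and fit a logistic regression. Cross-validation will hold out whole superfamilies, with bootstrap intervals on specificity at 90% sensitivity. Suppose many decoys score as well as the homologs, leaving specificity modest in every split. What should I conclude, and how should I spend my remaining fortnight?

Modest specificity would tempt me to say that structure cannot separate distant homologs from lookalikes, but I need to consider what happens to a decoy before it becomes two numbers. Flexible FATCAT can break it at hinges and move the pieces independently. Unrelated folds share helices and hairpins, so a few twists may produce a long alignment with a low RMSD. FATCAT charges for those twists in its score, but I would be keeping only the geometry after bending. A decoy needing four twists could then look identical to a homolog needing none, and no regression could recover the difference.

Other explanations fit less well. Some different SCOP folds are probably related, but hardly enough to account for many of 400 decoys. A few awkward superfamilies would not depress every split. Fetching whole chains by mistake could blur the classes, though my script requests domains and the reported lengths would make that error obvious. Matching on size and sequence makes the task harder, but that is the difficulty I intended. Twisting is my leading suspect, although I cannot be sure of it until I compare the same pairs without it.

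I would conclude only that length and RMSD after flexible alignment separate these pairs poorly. Which part of the procedure actually needs changing? FATCAT both chooses matching residues and measures their fit, and my suspicion concerns only the measurement. Rigid mode would change both, and could discard real matches between distorted relatives while trimming decoys to one well-fitting fragment. If I keep the matches and undo the bending, a decoy whose pieces are arranged differently should show a large error.

In the first week I will read each alignment's matched Cα positions from the original coordinates, fit one rotation and translation to all of them, and recompute RMSD. Outlier rejection will be off, because the badly fitting matches carry the information I want. I will then retrain on the same lengths with this new RMSD.

The second week goes to comparing specificity at 90% sensitivity on identical splits, bootstrapping by superfamily, and writing up. I will inspect homologs that are newly rejected, since real hinge motions could be penalized too. Only after that comparison will I judge whether length and RMSD are adequate.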